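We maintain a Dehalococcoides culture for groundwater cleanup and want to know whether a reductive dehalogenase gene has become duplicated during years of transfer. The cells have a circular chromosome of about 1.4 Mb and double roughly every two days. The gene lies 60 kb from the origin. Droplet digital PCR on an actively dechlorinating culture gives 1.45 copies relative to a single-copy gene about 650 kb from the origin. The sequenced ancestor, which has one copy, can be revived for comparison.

Count the dehalogenase gene against a close neighbor, and measure the effect of position in the ancestor. The reason follows from how growing cells make their DNA.

Let x run from 0 at the origin to 1 at the terminus, let C be replication time, and let τ be doubling time. With steady fork movement, a locus is copied Cx after the origin. Its abundance now therefore equals the origin's abundance Cx earlier. In steady exponential growth,

N(x) = N(0) × 2^(−Cx/τ).

Dividing this expression for two single-copy loci gives

target/reference = 2^[(C/τ)(x_reference − x_target)].

Here the positions differ by about 0.84, so C/τ of about 0.64 would produce 1.45 with no duplication. Doubling time enters only through C/τ. Neither slow growth nor a small genome guarantees a small ratio, and inserting another species' fork speed merely assumes the answer. However, bringing the loci within 10 kb makes the exponent nearly zero for any plausible C. That gives the procedure.

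1. Select a single-copy neighbor within about 10 kb, outside the suspected duplicated segment. A co-duplicated reference would hide the gain.
2. Duplex it with the target. The Poisson fraction of empty droplets is e^(−λ), so calculate λ = −ln(negative/total) per channel and report λ_target/λ_neighbor.
3. Repeat in replicate ancestor cultures at the same growth stage to establish the single-copy baseline and scatter, provisionally about 1.0–1.2.
4. Measure neighbor/distant in both lineages. Dividing target/distant by neighbor/distant cancels position, provided both come from the same extract.
5. Confirm the structure by spanning PCR or sequencing, particularly if target/neighbor reproducibly exceeds baseline.

A local ratio near 1, with similarly elevated neighbor/distant in both lineages, supports one copy. The derivation assumes steady growth, and replication times are poorly known for many slow growers, so rely on the ancestor's measured ratio for the size of the bias.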